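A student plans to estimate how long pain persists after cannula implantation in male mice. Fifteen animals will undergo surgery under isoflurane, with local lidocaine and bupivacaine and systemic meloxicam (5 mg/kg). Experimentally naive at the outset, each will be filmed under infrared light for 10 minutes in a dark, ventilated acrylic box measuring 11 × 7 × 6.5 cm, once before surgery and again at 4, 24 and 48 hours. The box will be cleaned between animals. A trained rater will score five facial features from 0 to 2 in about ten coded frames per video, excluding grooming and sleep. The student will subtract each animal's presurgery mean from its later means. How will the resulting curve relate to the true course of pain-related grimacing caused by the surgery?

We start with the surgical injury and follow its signal to the face. Lidocaine will have worn off by 4 hours, bupivacaine will be fading, and meloxicam will still be acting, though a single dose should contribute little by 24 hours. The pain we follow is therefore what remains under this treatment. Isoflurane can itself narrow the eyes, but it clears quickly, so little of that effect should survive to 4 hours. If the cannula is cranial, swelling or the implant could also alter individual features, so we should check that the eyes and ears aren't solely responsible for any lasting rise.

Next the mouse enters the box. Our baseline is its first visit, so could habituation lower later scores and imitate recovery? To do that, novelty would have to produce a grimace comparable to the surgical one, roughly several tenths of a point. Healthy mice usually score low, leaving little room to fall, and these are just four brief exposures in a dark, cleaned box. Any drift is probably small, although it could blur a slight residual effect at 48 hours.

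Then we select frames and subtract. Excluding sleep and grooming removes misleading eye closure, while ten frames give a reasonable average of sustained grimacing. We may miss brief twinges, but that shouldn't reshape the curve. Subtraction removes each animal's stable facial differences.

We should expect the curve to track the true course of grimacing reasonably well at the sampled times, most likely highest at 4 hours, lower at 24, and approaching baseline by 48. It will bracket recovery between those visits and could miss a peak between them. A return to baseline means that detectable grimacing has ended under this analgesic regimen, although wound tenderness may last longer.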